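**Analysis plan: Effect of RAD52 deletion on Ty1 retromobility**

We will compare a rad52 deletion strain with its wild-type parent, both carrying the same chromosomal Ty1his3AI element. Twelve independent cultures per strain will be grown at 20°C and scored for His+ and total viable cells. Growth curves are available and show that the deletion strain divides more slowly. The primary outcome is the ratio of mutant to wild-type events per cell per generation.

**Sampling.** Cultures will be seeded at 5,000 viable cells/mL from 30°C starters and collected in mid-exponential phase at 10⁷ cells/mL, after about eleven doublings. Each strain's harvest will be forecast as lag + doublings × doubling time and confirmed by measured density. Selective and rich plates will be spread immediately, with no outgrowth.

**Rationale.** Conventional growth to saturation assumes that His+ cells, once formed, keep their share of the population. In this assay, that share declines during regrowth, and entering stationary phase can cut apparent rates by a factor of about six. The bias need not be equal between genotypes, so taking a ratio may not remove it.

**Estimation.** We will verify matched doublings using g = log2(final viable density / initial viable density). Runs that overshoot exponential growth will be repeated. Fluctuation estimates assume equal fitness and will be labeled apparent rates, with phase and g stated.

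**Sensitivity checks.** We will repeat the comparison at a second exponential density. Separate aliquots will be regrown at 30°C to compare retention per doubling, w = (frequency after / frequency before)^(1/regrowth doublings), because unequal retention could resemble altered mobility.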